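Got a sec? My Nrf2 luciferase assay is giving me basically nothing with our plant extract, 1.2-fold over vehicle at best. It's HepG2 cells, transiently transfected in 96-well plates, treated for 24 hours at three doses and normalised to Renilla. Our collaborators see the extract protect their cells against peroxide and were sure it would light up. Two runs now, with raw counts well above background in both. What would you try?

I'd run a known activator next, because without one you can't tell an inactive extract from an unresponsive assay. Try 5 to 10 micromolar sulforaphane or 25 to 50 micromolar tBHQ, which should give several-fold induction. On the same plate, test eight twofold dilutions of extract from about 400 micrograms per ml, at 6, 16 and 24 hours, with matched DMSO below 0.5 percent and a parallel viability readout.

These are my suspects, in order:

1. The dose or timing is off. If the control works, three doses could easily have missed a narrow window just below toxicity, or an early peak. Match your collaborators' batch, solvent and serum level, and use fresh dilutions. Dropping to 1 percent serum can help, since albumin binds many plant compounds.

2. The baseline is already high. If the control is weak too, transfection stress may have activated Nrf2, and healthy raw counts won't reveal that. Use less DNA, change the medium and allow 24 hours of recovery. If it remains weak, verify the plasmid or use a stable ARE line.

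3. The extract distorts the readout. Plot your existing firefly and Renilla counts separately, since rising Renilla can cancel real induction. Polyphenols can also inhibit luciferase or absorb its light, so spike extract into control lysate to check, and wash the cells before lysis.

4. The protection doesn't involve Nrf2. Extracts can scavenge peroxide or chelate iron. Ask your collaborators today whether the extract is still present during the challenge, and whether protection survives washout.

If the reporter stays flat, do qPCR for HMOX1, NQO1 and GCLM at 6 and 24 hours, ideally in their cells too, since HepG2 may metabolise the extract differently. If those are flat while sulforaphane works, I'd believe the negative. The deciding experiment is then whether the extract still protects their cells after Nrf2 knockdown.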